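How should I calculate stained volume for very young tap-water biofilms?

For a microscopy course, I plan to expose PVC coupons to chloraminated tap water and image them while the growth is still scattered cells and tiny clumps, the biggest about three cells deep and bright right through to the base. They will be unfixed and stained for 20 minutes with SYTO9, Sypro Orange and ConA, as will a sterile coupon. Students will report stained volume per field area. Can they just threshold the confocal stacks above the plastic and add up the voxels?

Yes, that is the right calculation for these samples.

The difficulty with voxel counting on drinking-water biofilms comes mainly at high biomass. Large clusters can show dark middles, and the volume can fail to reflect high cell counts and ATP. That behaviour is known from one chloraminated supply, and its explanation is still uncertain. Your biggest clumps will be lit to the base, so no interior is missing from the sum. Your students are also reporting stained volume, which is exactly what the voxels measure.

I would have them work as follows.

1. Choose laser power and gain so that the brightest clumps do not saturate. Keep those settings, the pixel size and the slice spacing constant for all coupons, including the sterile one.
2. Pick several fields per coupon by a rule set in advance, so that nobody selects only the attractive ones. Scan from the plastic to above the highest clump.
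3. Look at a side view of the largest clump as a routine quality check.
4. Find which bottom slices glow on the sterile coupon and remove the corresponding slices from each sample. Spend the most care here, because stained PVC could contribute much of the signal when growth is so thin. Record the cutoff, since any biofilm within those slices is removed too.
5. Apply a consistent threshold rule to each channel. For a total across stains, merge the masks so that overlapping voxels count once.
6. Multiply the number of positive voxels by pixel width, pixel height and slice spacing. Divide by field area to obtain cubic micrometres per square micrometre.
7. Average the fields within each coupon, and treat coupons as the replicates.

This exercise calls for no digital hole filling, extra dye or sonicated coupon halves. Keep your 20-minute stain and have the class add up the voxels.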